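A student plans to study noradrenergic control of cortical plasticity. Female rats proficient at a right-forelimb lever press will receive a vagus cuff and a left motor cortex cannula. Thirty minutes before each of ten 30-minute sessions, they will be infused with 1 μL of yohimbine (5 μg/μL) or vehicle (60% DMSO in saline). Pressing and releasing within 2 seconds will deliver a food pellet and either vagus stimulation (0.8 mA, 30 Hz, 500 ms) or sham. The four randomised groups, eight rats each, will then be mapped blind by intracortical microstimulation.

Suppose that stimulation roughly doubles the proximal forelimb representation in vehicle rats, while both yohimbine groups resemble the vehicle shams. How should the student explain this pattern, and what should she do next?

The pattern indicates that yohimbine in motor cortex prevents the map expansion driven by vagus stimulation, consistent with a requirement for local α2 adrenergic signalling. Her next experiment should test that receptor assignment.

Vagus stimulation activates the locus coeruleus, releasing noradrenaline in cortex just as the rat presses. This is thought to favour strengthening of the circuits active at that moment, which explains the enlarged proximal forelimb area in vehicle rats. The normal maps in yohimbine shams show that the drug does not simply shrink the representation, and the doubling in stimulated vehicle rats shows that the cannula and DMSO permit plasticity.

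Could yohimbine instead have reduced pressing, so that the rats earned too few pairings? To erase a doubling, it would probably have to cut pressing substantially across the ten sessions. That is unlikely here. The dose is roughly 0.02 mg/kg, far below the milligram-per-kilogram doses usually used to alter behaviour systemically. Locally, yohimbine is not expected to silence cortex, and a simple, well-learned press is fairly tolerant of cortical disturbance. Since every successful press triggers a pellet and a real or sham stimulation, a deficit that large would also be obvious in the session counts, which she can report with the maps.

To identify the receptor, she should repeat the four-group design with a structurally different, more selective α2 antagonist, such as atipamezole, over a range of doses, or with local α2A knockdown. The same loss of expansion would tie the effect firmly to α2 receptors. She could then compare infusion before and after each session. A block only when the drug precedes training would place the requirement during the pairing of movement and stimulation.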